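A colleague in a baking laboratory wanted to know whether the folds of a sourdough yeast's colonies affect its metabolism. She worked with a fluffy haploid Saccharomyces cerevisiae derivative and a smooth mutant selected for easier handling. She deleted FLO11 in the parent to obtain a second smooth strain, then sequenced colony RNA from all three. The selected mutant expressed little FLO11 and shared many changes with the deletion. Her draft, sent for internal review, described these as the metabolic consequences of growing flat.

The draft needs a smooth strain that still expresses FLO11 before it can make this claim. Flo11 is an adhesin, which makes its deletion look like a purely structural change. However, removing it can alter many genes, including FLO10 and the upstream regulators TEC1 and MGA1. A mutant that represses FLO11 could share that response regardless of its folds. Losing structure by another route can leave expression almost untouched. For now, the draft should say only that deleting FLO11 reproduces the shared changes.

I recommend the following work.

1. Delete the cell wall gene CIS3 in the parent. If the folds persist, try other structural genes. Obtain two independent isolates of both this deletion and flo11Δ.
2. Grow and sequence them together with the parent and selected mutant, and calculate log2 fold changes against the parent. If the mutant proves disomic, omit that chromosome from normalization and subtract one from its genes' log2 fold changes.
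3. Verify that the new control keeps most of the parental FLO11 expression. The interpretation depends on this check.
4. Estimate the effect of flat growth from whichever equally smooth mutant responds least. A true consequence of flatness should occur in them all, although even this strain may have side effects.
5. Plot each deletion against the selected mutant and compare the sizes of the largest changes. Overall correlations can look alike for very different controls.
6. List changes of similar size in every smooth strain as candidate shape effects. Label those shared only with flo11Δ as consistent with reduced Flo11, remembering that some may help cause smoothness. Changes confined to the selected mutant suggest other effects of its genotype.

Experience with cis3Δ is limited to one background on rich medium, so validate it in this yeast and compare colony edges too. Whole-colony RNA may miss local metabolic responses. Feedback from Flo11 is inferred, and restoring FLO11 expression in the mutant would help test its role.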